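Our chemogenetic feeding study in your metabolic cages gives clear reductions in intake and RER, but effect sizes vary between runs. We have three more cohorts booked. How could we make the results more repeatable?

I'd make each cohort a counterbalanced crossover, with every mouse receiving vehicle and agonist 72 hours apart. Comparing each animal with itself removes much of the variation between runs. Then fix these across all three cohorts:

- Allow a week of single housing, two or three days in the metabolic cages and three practice injections, since stress suppresses baseline feeding.
- Inject at the same time, such as 30 minutes before lights off, after removing food for two hours. Recent meals strongly affect both intake and RER.
- Use one agonist lot, prepared identically and dosed by that day's weight.
- Keep the virus lot and surgery-to-test interval constant, usually three to four weeks, and score expression blind.
- Match age, sex, diet and cage temperature, and spread reporter-only controls across runs and cage positions.
- Calibrate gases, leak test and check hoppers before each run, and look for spilled food afterwards.

First, plot your existing vehicle and drug values separately by run. Shifting vehicle values point to acclimation or environment, whereas steady baselines with variable responses point to expression or dosing.

If you use hM3Dq, also check hourly energy expenditure and body temperature. In some circuits, even 1 mg/kg CNO can push mice towards torpor, exaggerating the falls in intake and RER. If either measure dips, pilot 0.03, 0.1 and 0.3 mg/kg and use the lowest effective dose that spares both.

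Choose one primary window now, such as the first four hours, and analyse the cohorts together with run as a block and mouse as a random effect. If bookings are too short for a crossover, balance treatments within each run and adjust for baseline intake.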